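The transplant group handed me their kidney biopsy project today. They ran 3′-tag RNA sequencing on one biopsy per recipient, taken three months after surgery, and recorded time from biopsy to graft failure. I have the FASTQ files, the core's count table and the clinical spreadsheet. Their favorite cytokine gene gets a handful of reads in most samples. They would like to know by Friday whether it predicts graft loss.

With so few reads, annotation and assignment rules could reorder recipients enough to change my answer. I don't know how much that happens with this assay, so I'll check by requantifying with a separate pipeline, declaring the core's table primary before opening outcomes.

For recipients in both, I'll calculate Spearman and Pearson correlations and how many stay on their side of the median. Then I'll scale each set of log-normalized values as (x − mean)/SD and fit identical Cox models. The group gets the agreement, both hazard ratios and their intervals. If conclusions conflict, the primary stands, labeled processing-sensitive.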